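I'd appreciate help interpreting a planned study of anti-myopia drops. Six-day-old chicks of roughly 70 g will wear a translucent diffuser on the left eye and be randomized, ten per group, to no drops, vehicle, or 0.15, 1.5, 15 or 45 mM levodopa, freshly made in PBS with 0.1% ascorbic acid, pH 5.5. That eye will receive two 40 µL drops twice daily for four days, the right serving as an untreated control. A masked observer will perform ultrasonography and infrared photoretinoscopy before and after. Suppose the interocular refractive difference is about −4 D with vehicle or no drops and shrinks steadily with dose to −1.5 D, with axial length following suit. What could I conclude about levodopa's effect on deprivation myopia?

A diffuser lowers retinal dopamine release and accelerates axial growth, and levodopa supplies the precursor for dopamine, which restrains that growth. The interocular difference measures the resulting myopia against each bird's open eye, so it matters whether absorbed drug changes that eye too.

Some systemic exposure is likely, since the top dose delivers roughly 1.4 mg daily, or 20 mg/kg, although much will spill or be decarboxylated peripherally. To mimic your result, however, it would have to make the right eye longer and about 2.5 D more myopic. Dopamine pushes the opposite way, and any slowing of the right eye would widen the difference, understating the benefit. Your right-eye measurements across groups will also show any such shift directly.

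You could conclude that topical levodopa dose-dependently inhibits deprivation myopia in chicks by limiting axial elongation. Protection is partial, about 2.5 D or 60% at the highest dose over four days, and the matching vehicle and no-drop groups show that the formulation and handling do not account for it.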